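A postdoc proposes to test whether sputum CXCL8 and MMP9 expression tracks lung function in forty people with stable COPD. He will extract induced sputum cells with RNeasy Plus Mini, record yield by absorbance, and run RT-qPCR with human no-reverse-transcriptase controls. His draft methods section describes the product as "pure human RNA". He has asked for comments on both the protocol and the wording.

The protocol needs one important addition. As planned, it will leave bacterial DNA in the RNA despite the gDNA eliminator. That DNA adds to the apparent yield, and his human controls can be perfectly clean while it is there.

He should proceed as follows:

1. Portion the processed cells at one million per tube.
2. Add the kit's lysis buffer at its recommended volume.
3. Add mixed 0.5 and 1.0 mm ceramic beads and vortex for 5 minutes.
4. Spin at 12,000 × g for 1 minute.
5. Transfer the supernatant to the eliminator column and purify the flow-through without DNase.
6. Run the polymerase without template to exclude bacterial DNA in the enzyme.
7. Amplify untranscribed RNA with universal bacterial primers, beside an extraction blank and an RNA aliquot spiked with bacterial DNA.

Step 3 makes the difference, bringing bacterial DNA below detection by endpoint PCR. It depends on both the beads and the kit. Large glass beads leave some DNA, and so do ceramic beads with TRIzol, Direct-zol or TriPep. Digesting his way out would take up to six DNase rounds, sacrifice a third to a half of the nucleic acid, and leave higher Ct values.

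If only the spiked aliquot amplifies, he can safely write, "Bacterial DNA was undetectable by endpoint PCR." He can also say that the beads probably work by opening bacteria that survive the buffer. Stating that as established would go too far, since better homogenisation could also account for the benefit. "DNA-free" would overreach as well, because endpoint PCR can miss traces. "Pure human RNA" is unjustified even after a clean test, as the procedure does not selectively remove bacterial RNA.

I would approve the plan with the beads and the clearance test added, DNase held back for persistent bands with clean blanks, and the product described as "total RNA".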